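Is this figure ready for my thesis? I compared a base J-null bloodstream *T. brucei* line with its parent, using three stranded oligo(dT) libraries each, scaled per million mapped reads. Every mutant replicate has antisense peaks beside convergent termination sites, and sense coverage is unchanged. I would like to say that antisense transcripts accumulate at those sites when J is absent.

Your libraries were oligo(dT)-selected, and that is the preparation that reveals local J-dependent peaks. Trouble arises when people seek them in rRNA-depleted RNA, where a baseline 10–100 times higher probably hides them, or use poly(A) data to exclude a broad H4v-type increase. Your claim involves neither situation, so it needs no additional libraries. Plot the mutant-to-parent ratios against unit boundaries as usual, and write in the legend that J loss raises steady-state antisense near termination sites in poly(A)-selected RNA.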